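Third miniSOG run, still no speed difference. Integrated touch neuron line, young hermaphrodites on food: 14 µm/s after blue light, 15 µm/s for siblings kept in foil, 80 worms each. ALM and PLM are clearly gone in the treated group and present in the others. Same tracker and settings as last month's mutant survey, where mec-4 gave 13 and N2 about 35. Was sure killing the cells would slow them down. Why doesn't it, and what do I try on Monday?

Your foil controls are already as slow as mec-4 (15 versus 13 µm/s, against 35 for N2), so killing the cells probably has nothing left to remove. Your expectation was reasonable, and the thing to explain is the slow controls. There are three likely causes.

1. Most likely, the touch neurons are present but not working properly. Expressing miniSOG in them can slow crawling even in the dark. This may not hold for every line and the mechanism is unclear, so check yours against transgene-free worms. Try a lower-expressing or single-copy line. Dark rearing with red-filtered handling helps only if stray light is adding damage.
2. The strain is slow for another reason, such as the insertion site, a co-injection marker or mutations from integration. Outcross four to six times, or use an independent integrant if slowness follows the array.
3. Conditions have shifted since last month. Lawn thickness, plate dryness, temperature and time since transfer all change speed on food, even with identical tracker settings. Match these to the survey, and check that the foil isn't warming the plates.

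On Monday, skip the ablation. Track N2, mec-4 and the unilluminated line side by side, matched for age and plate batch, with about three plates each. Use hermaphrodites on food, left undisturbed for 30 minutes. Then score gentle touch blind with an eyelash on 20 worms per strain, using ten alternating head and tail strokes. Also start a plate of the line in full darkness to test later that week.

If N2 is slow too, fix the conditions first. If N2 is near 35 and the line ignores touch, the neurons are already compromised. A normal response doesn't clear them, since partly impaired neurons can still detect a stroke yet fail to sustain crawling. Either way, outcross and compare dark carriers with noncarrier siblings. If only carriers are slow, suspect the transgene or its insertion site and change lines.

Only ablate again once the controls are touch sensitive and move close to N2 speed, and include illuminated N2 to control for blue light itself. If the line can't be rescued, laser ablation or the degeneration allele mec-4(e1611) gives an independent test, though the latter kills the cells during development. You can also silence them reversibly with ACR1, retinal and green light, checking that strain's baseline speed first.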